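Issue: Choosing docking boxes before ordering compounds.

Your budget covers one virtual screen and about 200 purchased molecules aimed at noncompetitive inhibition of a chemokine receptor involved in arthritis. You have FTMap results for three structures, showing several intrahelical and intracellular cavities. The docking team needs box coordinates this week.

Most people would box only hot spots with at least 16 probe clusters. That soluble-protein rule can misdirect the whole purchase, because GPCR allosteric pockets with roughly 7 to 13 can bind potent ligands. Run FTSite too, and box pockets that either program ranks in its top three within any one structure. Before dropping a cavity, sum its neighboring hot spots (centers within about 5 Å) and rerank, although evidence for summing is thin. Set aside orthosteric and lipid sites. Before ordering, check that this selection recovers known modulator sites in related receptors.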